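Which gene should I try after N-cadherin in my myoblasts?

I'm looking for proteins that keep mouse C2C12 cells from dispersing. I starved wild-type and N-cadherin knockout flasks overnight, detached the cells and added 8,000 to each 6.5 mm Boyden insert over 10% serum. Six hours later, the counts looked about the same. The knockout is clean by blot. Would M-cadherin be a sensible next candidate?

A Boyden count can reflect restraint by junctions only if the cells have junctions during the assay. Yours were newly detached and widely spaced, so the wild type may have been just as unrestrained as the knockout. I would retest N-cadherin before moving on.

Raise the input to about 40,000 washed cells and do the starvation in the insert. Give them 12 hours with 200 µL on top and 600 µL underneath, omitting serum, insulin and IGF1. Next, set each insert into 10% serum without disturbing the layer, fix six hours later and calculate knockout over wild type for that day.

Fix extra inserts at the changeover, both to count cells already through and to stain for N-cadherin between wild-type neighbours. The evidence for this design is from another adhesion protein in melanoma, so that check matters. Crowded, starved myoblasts may also start differentiating, so check myogenin and viability.

Alongside, compare high and low density with and without settling, matching total starvation. If contacts are responsible, the genotype gap should shrink in sparse or freshly loaded inserts.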